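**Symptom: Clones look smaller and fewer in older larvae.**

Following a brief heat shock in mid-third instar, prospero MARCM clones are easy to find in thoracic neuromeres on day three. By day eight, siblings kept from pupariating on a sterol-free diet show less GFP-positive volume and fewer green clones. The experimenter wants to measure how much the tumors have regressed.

**Likely cause:** The cells may still be present. Such neuroblasts enter a quiescent-like state within roughly a week, often losing GFP but retaining Miranda.

**Remedy:** Stain both ages for Miranda and use that channel alone to outline contiguous clusters of supernumerary neuroblasts. Count every member, then calculate the share expressing GFP. A shrinking share with stable totals means label loss. Declining totals call for death and differentiation assays.

**Check:** Equating clusters with clones remains unproven, so confirm that uninduced cords have none and that young clusters coincide with GFP.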